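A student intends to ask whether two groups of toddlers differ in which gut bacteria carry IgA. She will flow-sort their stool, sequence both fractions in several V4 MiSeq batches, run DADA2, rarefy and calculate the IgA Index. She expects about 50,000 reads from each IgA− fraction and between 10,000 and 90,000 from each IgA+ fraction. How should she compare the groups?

1. The ratio of IgA+ to IgA− reads will differ widely among children. Why does that matter?

Overall index profiles vary with this raw ratio even after rarefaction, though depth itself may not be the reason.

2. What should she add?

She should record log2(IgA+ reads / IgA− reads) before rarefying, test it by PERMANOVA, and include it beside batch in each taxon's model.

3. Should she show only adjusted results?

No. Adjustment has not been shown to increase accuracy and might remove true coating differences, so she should show results with and without the ratio.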